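Dear student,

Biological functions share parts, so a change aimed at one often strikes another.

Certain mutations on the outside of an acid-sensing ion channel abolish one effect of the drug amiloride, as though its binding site were gone. Yet they also alter the channel's drug-free behaviour, and may simply disrupt the process on which the drug acts.

Likewise, depleting the trafficking protein Sec22b to close one delivery route in immune cells can nearly erase a class of antigen-processing vesicles, possibly by misrouting. Both experiments invite us to assign the entire outcome to the intended target.

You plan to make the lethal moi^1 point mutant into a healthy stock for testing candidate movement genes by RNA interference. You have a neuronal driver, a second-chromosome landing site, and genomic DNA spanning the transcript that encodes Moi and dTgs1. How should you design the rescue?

Here Moi is the recognised target, while dTgs1, like those vesicles, could be lost unobserved. Your controls would then start out slow, masking the effects of your knockdowns.

Analogy alone can't establish that, but moi^1 is known to leave only around half the usual dTgs1, by an unresolved mechanism. Restoring just Moi gives viable, impaired animals. Put both intact coding sequences, arranged as in the genome, under a tubulin promoter. Check dTgs1 levels and larval movement against matched wild type. To test for excess dosage, compare zero, one and two transgene copies in wild type, with insertion-site controls.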